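A molecule can be plentiful and still escape detection if the part that a probe grips is covered or changed.

Consider nanoparticles bearing a few ligands among densely packed polymer chains. Unless the ligands protrude, even a protein with high affinity attaches poorly, probably because surrounding chains shield them. Shortening those chains improves loading without adding any ligand.

Consider also malaria parasites in a mosquito's gut. After aldehyde fixation, one antibody against their surface can miss even a heavy infection, probably because its folded target is altered. In both examples, the state of the site probably governs the signal.

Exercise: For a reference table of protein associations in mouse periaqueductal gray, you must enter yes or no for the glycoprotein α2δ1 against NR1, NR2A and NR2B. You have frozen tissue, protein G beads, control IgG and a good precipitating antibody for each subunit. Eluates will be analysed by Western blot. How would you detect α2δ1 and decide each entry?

Solution: Each bait may collect a differently modified population, and a "no" will be inferred from failure to bind it. Any epitope you choose could be shielded, like the tethered ligand, or altered, like the parasite's site, putting a false negative in the table. Unlike a coating or fixative, however, these modifications aren't yours to choose, so vary the site that you probe.

Which sites work has to be learned by experiment. On limited evidence, an antibody to residues 527–576 detects input and NR2A-bound α2δ1 but can miss it with NR1 and NR2B, possibly because their pools carry different sugars.

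Choose an α2 N-terminal antibody, with a δ1 antibody for confirmation. Run reduced eluates on replicate gradient gels beside input and IgG, and transfer to 0.2 µm PVDF. Enter "yes" when both signals reproducibly exceed IgG, and "not detected" only when all probes are negative and the bait was captured well.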